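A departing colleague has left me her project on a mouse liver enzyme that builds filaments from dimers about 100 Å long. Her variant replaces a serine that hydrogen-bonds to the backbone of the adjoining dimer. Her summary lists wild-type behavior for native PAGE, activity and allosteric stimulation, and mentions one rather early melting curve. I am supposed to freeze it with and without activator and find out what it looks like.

The decision that matters most is to pick for lone dimers from the outset. I will use blobs suited to a 100 Å particle and a box of 150–200 Å, which is 1.5–2 times its length. A larger pick will catch two dimers joined together, and neither job will have helical symmetry imposed.

My reason is that serine. Supporting a backbone contact makes it part of the interface, whether or not it belongs to the principal assembly loop. I will confirm its partners in the filament coordinates and see whether it turns during assembly.

Am I dismissing her assays too quickly? Unless catalysis needs polymerization, which nothing here establishes, free dimers could account for both turnover and stimulation. Her gel shows that oligomers survive in a gel, and tells me little about long filaments after dilution and freezing. A tracer could come back empty from images crowded with usable particles.

The early melt deserves repeating beside wild type, plus an obligate dimer if the freezer holds one. I want ΔTm = variant Tm − wild-type Tm. If this enzyme loses autoinhibition on heating, I will also find the preheating temperature that half-activates each protein. Lower numbers would reinforce my choice, but I cannot set a threshold, because a loosened fold lowers them as well.

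Before freezing, I will mix a little protein with activator and check for precipitation. Each condition then gets screened independently, since the ligand could shift assembly. Wild type goes onto companion grids at equal concentration in the same buffer.

After that, the raw images and reference-free averages decide. Visible filaments earn a tracing job. If only wild type has them, I will try several concentrations or mass photometry to help distinguish feeble association from damage on the grid. This is a starting bet based on sparse imaging evidence, and it will not tell me what happens in a liver cell.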